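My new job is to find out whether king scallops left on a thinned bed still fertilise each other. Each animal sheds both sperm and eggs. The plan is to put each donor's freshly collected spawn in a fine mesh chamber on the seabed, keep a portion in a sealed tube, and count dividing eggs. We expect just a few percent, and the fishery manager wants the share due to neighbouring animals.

Normally I would subtract the tube from the chamber, but that assumes the tube captures all the selfing. In the coral Platygyra daedalea, spawning sparsely, selfing can occur in mesh with nothing showing in sealed controls. I cannot assume that carries over to scallops, but I must check, because it could explain my whole signal.

Why would a control miss it? Individuals might differ in their ability to self, the barrier might weaken as gametes age, or sealing might suppress fertilisation. None of these is established even for the coral. That does not alter my plan, since genotypes reveal selfing under all three.

I will keep broods apart, retain late embryos, and take tissue from donors and nearby ripe adults. After rearing larvae until they yield enough DNA, I will assign paternity with each mother as a possible sire. Total fertilisation times the outcrossed fraction gives my estimate, which I will report with the numbers of sequenced survivors and mothers.

If genotyping is unaffordable, I will give the manager the total as a ceiling, explaining that it could all be selfing.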